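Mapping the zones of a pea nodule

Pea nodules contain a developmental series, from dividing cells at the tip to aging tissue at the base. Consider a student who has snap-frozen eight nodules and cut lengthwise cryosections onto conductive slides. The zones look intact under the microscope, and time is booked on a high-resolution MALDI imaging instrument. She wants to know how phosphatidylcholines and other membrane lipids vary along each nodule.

The standard approach is to image fresh-frozen sections, and its weakness appears when N-glycans must be released from plant tissue by an enzyme. Such sections can give no glycans, perhaps because unfixed glycoproteins wash away or become inaccessible. For that purpose, the default is formalin fixation and paraffin embedding, with slides dried straight after acidic retrieval to suit PNGase H+. Support for this is limited and varies between laboratories, so anyone imaging glycans should verify it on a spare section.

This student, however, is measuring lipids. They are detected directly, with no need to retain a protein or admit an enzyme. Moreover, the ethanol and xylene used in paraffin processing would extract the molecules she wants to see.

She should therefore continue with her cryosections. She dries them in a desiccator, applies a lipid matrix such as DHB, and images phosphatidylcholines in positive mode. On the first section, she confirms that signals follow the tissue outline and are absent from cracks. She then aligns the ion maps with micrographs to compare zones.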